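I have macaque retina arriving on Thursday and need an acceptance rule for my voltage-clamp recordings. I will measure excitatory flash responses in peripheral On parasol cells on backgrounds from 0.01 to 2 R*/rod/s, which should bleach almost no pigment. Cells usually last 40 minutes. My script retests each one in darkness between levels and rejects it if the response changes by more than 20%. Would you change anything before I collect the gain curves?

Base your acceptance rule on a repeated background near 0.05 R*/rod/s, and collect all dark data first. In darkness, the circuit suppresses weak responses, and prior light appears to loosen that suppression even without meaningful bleaching. Your script could reject a healthy cell whose dark response grew, or accept one whose rundown was offset. Recovery time is poorly characterized, so a short wait is no guarantee.

On a fresh piece, record several flash strengths in darkness, then go straight to the reference background. Revisit it with an identical flash after each test level. This level is a practical convention, so confirm that weak responses there scale linearly.

Compute gain as baseline-subtracted response over flash strength. Discard stretches where settled reference gain stays shifted beyond its trial-to-trial uncertainty.

Report gains relative to the reference. Any dark normalization should use only the opening block, with its flash strength stated. Finally, fit G = Gmax/(1 + I/I0), where I is background and I0 halves gain. Let Gmax vary, because darkness falls slightly short of maximum gain.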